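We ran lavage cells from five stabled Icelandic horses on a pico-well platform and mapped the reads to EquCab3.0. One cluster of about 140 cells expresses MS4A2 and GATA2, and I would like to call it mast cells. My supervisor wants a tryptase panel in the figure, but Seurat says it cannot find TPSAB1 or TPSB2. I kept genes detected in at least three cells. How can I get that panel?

Most people would first search the unnamed LOC entries, then relax the gene filter, and finally blame dropout. None of that finds a gene stored under another gene's name, and in this assembly's NCBI annotation tryptase appears to be called RET.

Work from your 140 cells instead. Check that they also express FCER1A, LTC4S and HPGDS, then run `FindMarkers` on the cluster and sort by fold change. Read the top of the table for names that do not belong, beginning with RET.

Next comes the deciding test. Pull the candidate's protein from the annotation you mapped against. A real RET kinase runs to roughly 1,100 residues, whereas tryptase is near 275. Align it with the human tryptases and require both close similarity and an intact histidine, aspartate and serine triad. Your release may name things differently, so let the protein decide.

If it passes, `FeaturePlot(obj, features = "RET")` is your panel, and it should light up the MS4A2-positive cells. Title it "tryptase (annotated as RET)", since this indirect identification does not tell TPSAB1 from TPSB2.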